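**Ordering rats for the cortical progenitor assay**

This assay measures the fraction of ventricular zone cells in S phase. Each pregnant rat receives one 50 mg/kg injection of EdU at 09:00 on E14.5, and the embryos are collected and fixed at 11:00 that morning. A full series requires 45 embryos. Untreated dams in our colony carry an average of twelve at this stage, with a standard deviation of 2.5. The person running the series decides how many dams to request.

1. Check the interval between injection and collection. EdU above about 25 mg/kg can reduce litter size when dams carry to term, because damage develops over later cell divisions. These embryos are fixed after two hours, which is too soon for that loss to arise.

2. Keep the 50 mg/kg dose and use the colony mean of twelve. The number of embryos available is essentially the number present at injection, so no allowance for treatment is needed.

3. Allow for ordinary variation, because some dams carry fewer than average. For about 95% assurance, take the smallest n for which 12n − 1.645 × 2.5 × √n reaches 45. Four dams give about 40 and five give about 51, so request five.

4. Specify confirmed pregnancies, because the calculation assumes that every dam carries a litter.

5. Space the injections to match the pace of dissection, so that every litter receives the same pulse. Record each embryo's mother, since littermates are not independent replicates, and then fix and stain as usual.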